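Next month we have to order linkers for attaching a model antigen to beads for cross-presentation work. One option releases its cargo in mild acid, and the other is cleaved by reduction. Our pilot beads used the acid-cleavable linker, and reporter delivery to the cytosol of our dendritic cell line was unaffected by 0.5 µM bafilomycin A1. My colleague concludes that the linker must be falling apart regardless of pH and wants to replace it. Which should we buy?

Hold the order until you have measured delivery from phagosomes that you know are neutral. Bafilomycin can leave slight acidification even at 0.5 µM, and that might be enough for both cleavage and escape. Your pilot suggests only that strong acidification is unnecessary, which is compatible with a working linker. Experience with the drug varies between labs, so run these checks in your line.

1. Prepare matching beads with stably coupled pHrodo and an ovalbumin coat. Sample untreated, vehicle and bafilomycin cultures from the beginning to the end of the chase. Mark uninternalised beads with antibody on ice so that you can gate them out, then acquire the cells promptly, cold and unfixed.
2. At each time, compute (bafilomycin signal − initial signal)/(vehicle signal − initial signal). This exposes a leftover rise that comparison with vehicle alone would hide. It is a relative response, and pH values need ionophore calibration in buffers of known pH.
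3. Titrate ammonium chloride to the lowest level that keeps the trace flat. Measure delivery with vehicle, bafilomycin and this base in one experiment, leaving the base in throughout. Make sure that it does not impair the reporter. This comparison matters most for your purchase.
4. Load beads with decreasing amounts of reporter, making up the total protein with ovalbumin, and compare cells holding one bead. A substantial loss of cargo may barely move the percentage of positive cells.

If delivery continues under both treatments with neutrality confirmed, acid is making no detectable contribution, and trying the other linker is reasonable. If both suppress delivery, a role for acid is supported. If only the base suppresses it, mild acidity may be doing the job, and the pilot gives you no reason to switch. Because the base also swells compartments and alters trafficking, confirm the linker's behaviour directly by comparing cargo release in neutral and mildly acidic buffers.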